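# Predicting linker patterns when hydraulic blisters open

## Immobile linkers still move aside

When synthetic DOPC vesicles adhered through biotin-neutravidin receive a hyperosmotic shock, blisters open as dark holes in the linker channel. Linkers move sideways into the remaining contact, where their total fluorescence stays constant.

A lack of photobleaching recovery tempts you to predict that bonds break in place, leaving the patch uniformly bright. Yet holes appear even at 4 mol% biotinylated lipid, where linkers look practically immobile.

Bond stretching may drive the movement, but this has not been shown. Conserved fluorescence also cannot distinguish intact bonds from ones that unbind and re-form nearby.

## Shock strength and crowding

On supported bilayers, fractured area grows with shocks from 25 to 150 mM, from almost none to as much as half the patch. For a 100 mM shock, replace 200 μl of a 400 μl, 300 mM glucose bath with 500 mM glucose.

Raising biotinylated lipid from 0.2 to 4 mol% makes blisters smaller, closer together and more peripheral. Contacts with DNA spacers instead give large, widespread blisters even at high nominal density. In vesicle-vesicle contacts with few linkers, blisters wander, leaving no fixed pattern.

## Estimating position and size

In simulations, fractional penetration from the edge increases with √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is patch radius, K is membrane water permeability and ΔΠ is the osmotic pressure jump.

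Simulated size, spacing and distance from the edge scale as √(αz/K), where α is Darcy water mobility and z is gap height. This length must be well below R for blisters to form. These scalings match the density trends if crowding lowers D and α, which is inferred.

## Where displacement applies

These predictions cover early fracturing. Later, patches with DNA spacers heal. Supported patches without spacers lose adhesion and linker signal near blisters and the rim, possibly through bond breakage, so darkness alone does not prove displacement. The behaviour is not established for weak bonds such as cadherins, cytoskeleton-anchored linkers or living cell junctions.

## Telling displacement from loss

Film lipid and linker through a 100 mM shock. Sum background-subtracted linker intensity over the adhered area, correcting for bleaching with an unshocked sample. If blisters lack linker signal and the total holds, treat linkers as displaced. If they retain it or the total falls, investigate breakage or anchor pull-out. If none form, try 150 mM or fewer linkers.

If you cannot run this check, predict early blisters in biotin-neutravidin contacts as dark holes with conserved total linker signal, even without photobleaching recovery.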